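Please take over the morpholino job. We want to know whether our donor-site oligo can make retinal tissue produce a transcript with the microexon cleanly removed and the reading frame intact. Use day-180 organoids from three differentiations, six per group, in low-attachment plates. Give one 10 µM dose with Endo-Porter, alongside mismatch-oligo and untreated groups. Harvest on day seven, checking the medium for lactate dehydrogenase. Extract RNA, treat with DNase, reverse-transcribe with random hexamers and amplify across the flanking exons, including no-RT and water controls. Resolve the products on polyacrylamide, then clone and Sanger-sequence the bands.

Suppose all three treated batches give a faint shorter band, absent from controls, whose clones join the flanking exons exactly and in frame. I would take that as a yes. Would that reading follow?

The claim is only that the oligo can produce a correctly skipped transcript, so I am asking how that exact junction could appear without the oligo having redirected splicing.

Amplification artefacts come to mind first. Reverse transcriptase can jump between repeated sequences, and PCR can produce deletions, but neither has much reason to land precisely on both exon boundaries in three treated batches while sparing the controls. Genomic DNA would contain the introns, and the DNase, no-RT and water steps address contamination. Heteroduplexes can give misleading bands on polyacrylamide, but they cannot supply a skipped sequence unless a skipped strand is already present. Morpholino carried into the RNA preparation might hinder copying of its target, yet a donor-site oligo has only a partial match in spliced RNA and would not create a new junction.

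The more serious alternative is biological. Many microexons are included in neurons and skipped in other cells, so losing photoreceptors or stressing the tissue could bring a natural skipped form into view. LDH at harvest could miss early injury. However, the mismatch group shares the chemistry and delivery, and lacks the band. Chance differences in organoid composition are also unlikely to favour the treated group in all three differentiations. Sequence-specific toxicity remains possible, but it is a much less economical explanation than blocking the donor site the oligo was designed to cover.

Then there is the faintness. Delivery probably reaches mainly the outer cells, and shorter products amplify preferentially, so the band says little about efficiency. That would matter for a claim about protein or function, but you are making neither. Sequencing directly settles whether a cryptic donor left extra bases and whether the frame is preserved across the junction.

I would take that result as a yes and go ahead as planned. I am quite confident it would show that the oligo can produce clean, in-frame skipping in these organoids, with only a small risk of an indirect cause.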